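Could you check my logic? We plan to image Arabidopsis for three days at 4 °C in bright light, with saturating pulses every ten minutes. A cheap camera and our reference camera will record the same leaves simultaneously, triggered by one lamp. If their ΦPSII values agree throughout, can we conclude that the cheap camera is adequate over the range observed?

Your measurement acts repeatedly on living tissue, which can change the quantity being recorded. That misleads whenever the value is taken to describe undisturbed tissue. In bright cold, pulsing Arabidopsis more often than hourly can apparently cause substantial inhibition, so a study of cold injury should start at 60-minute intervals.

Your claim, however, concerns two cameras watching one leaf during one flash. If earlier pulses have depressed that leaf's efficiency, both cameras face the same depressed value, and both ought to report it.

So yes, agreement would support your conclusion. Keep the ten-minute schedule, plot the paired differences against their means, and state the range of ΦPSII over which the cameras agree.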